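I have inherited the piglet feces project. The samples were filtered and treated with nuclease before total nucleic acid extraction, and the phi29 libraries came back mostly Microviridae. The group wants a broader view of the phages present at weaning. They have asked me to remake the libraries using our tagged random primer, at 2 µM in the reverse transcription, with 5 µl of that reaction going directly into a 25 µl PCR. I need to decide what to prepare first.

The usual move is to drop phi29 and expect the small circular genomes to recede, but that assumes the replacement recovers single-stranded DNA poorly. In enriched human stool, this route can yield just as large a Microviridae share with no second-strand step.

How could they amplify here? Reverse transcriptase copies DNA too, and single strands accept primers while duplex genomes stay closed. My carryover ceiling is primer concentration times transferred volume over PCR volume, so 2 × 5 / 25 = 0.4 µM. That is plenty to add a second tag, though the explanation remains untested.

I should therefore expect Microviridae to dominate again. Results differ among labs, and piglets may differ from people, so I will remake only a few extracts first and compare each animal with itself. I will add known amounts of single- and double-stranded DNA controls and see whether their ratio shifts in the reads, allowing for length. Matching profiles alone could just reflect a shared bias. If the single-stranded control is inflated, I will propose libraries that capture both forms without preamplification.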